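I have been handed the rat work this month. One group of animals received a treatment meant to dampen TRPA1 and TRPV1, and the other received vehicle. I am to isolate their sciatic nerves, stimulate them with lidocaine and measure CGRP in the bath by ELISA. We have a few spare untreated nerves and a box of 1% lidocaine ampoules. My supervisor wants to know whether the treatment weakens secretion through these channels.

The usual shortcut is to use the ampoules neat, but their 37 mM could hide a successful treatment. In mouse nerve, losing either channel removes over 90% of release at 10 mM. At 30 mM, normal release falls while channel-independent release, partly from internal calcium stores, erases the difference.

I will start with 10 mM for five minutes and subtract the preceding baseline. Rats need their own calibration, so I will first check on spare nerves that channel blockers or calcium-free buffer remove the response. Channel dependence will decide my concentration.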